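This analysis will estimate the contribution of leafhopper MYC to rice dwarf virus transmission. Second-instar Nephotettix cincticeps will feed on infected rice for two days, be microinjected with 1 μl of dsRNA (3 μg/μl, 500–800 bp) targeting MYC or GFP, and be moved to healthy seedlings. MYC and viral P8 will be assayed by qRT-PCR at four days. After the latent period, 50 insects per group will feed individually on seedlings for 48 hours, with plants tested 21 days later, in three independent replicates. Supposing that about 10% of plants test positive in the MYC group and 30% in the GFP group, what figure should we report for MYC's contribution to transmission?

The arithmetic gives a fall of 20 percentage points, or a relative reduction of (30 − 10)/30, about 67%. Interpreting it depends first on whether the stated dose can be delivered. A young leafhopper nymph is roughly 1.5–2 mm long and weighs a few tenths of a milligram, so 1 μl is probably several times its entire body volume. Tolerated injections are in the tens of nanoliters. As written, the injection would rupture the insects or mostly leak out, leaving any survivors with an unknown dose. The GFP control cannot correct that.

Even with a workable injection, the reduction would not measure MYC's share of transmission. Knockdown is partial and may fade between the day-four assay and the end of a latent period of roughly two weeks or more. An absolutely required gene could thus leave 10% transmission. Conversely, MYC supports growth and development, so weakened insects might feed less and transmit less without any specific effect on the virus. Either influence could be substantial. Lower P8 would support an effect on viral accumulation, but would not apportion transmission.

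No percentage contribution should be reported, and the volume must be corrected before the experiment is run, to roughly 20–30 nl subject to a survival pilot. If the same rates then result, the supported statement is that MYC dsRNA reduced transmission from 30% to 10%, a relative reduction of about 67%, accompanied by survival, feeding and knockdown measurements at the time of inoculation.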